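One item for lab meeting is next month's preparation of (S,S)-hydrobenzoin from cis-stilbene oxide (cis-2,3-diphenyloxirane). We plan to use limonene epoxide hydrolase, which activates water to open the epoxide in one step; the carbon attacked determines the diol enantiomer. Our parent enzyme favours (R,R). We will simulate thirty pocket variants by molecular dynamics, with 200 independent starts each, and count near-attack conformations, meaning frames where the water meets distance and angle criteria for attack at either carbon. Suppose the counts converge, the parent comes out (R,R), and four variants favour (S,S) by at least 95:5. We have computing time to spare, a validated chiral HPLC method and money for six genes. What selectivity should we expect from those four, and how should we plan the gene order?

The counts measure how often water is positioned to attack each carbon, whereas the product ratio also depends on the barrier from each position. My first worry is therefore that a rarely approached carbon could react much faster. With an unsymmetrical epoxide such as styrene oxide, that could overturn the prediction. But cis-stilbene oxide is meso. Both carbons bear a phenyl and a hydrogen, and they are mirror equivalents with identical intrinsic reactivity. Does that equivalence survive inside a chiral pocket? It need not. Each phenyl stabilizes opening at its own carbon only when suitably aligned, and the pocket can hold the two rings at different twists. As the new bond forms, those bulky rings must also move against different side chains. Both effects develop near the transition state, which a classical simulation never reaches.

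A ratio of 95:5 is only about 1.7 kcal/mol at room temperature, and one clash or a misaligned ring could cost more than that. Convergence just makes the incomplete quantity precise, and a coin would get the parent right half the time. I therefore cannot assign these four an ee, or even a major enantiomer.

The spare computing should go into both competing transition states, using DFT on a large active-site cluster containing the substrate, water, catalytic residues and pocket lining. I will include all thirty variants, because the counts could as easily have hidden a good one. First I will check that the method reproduces the parent and any known variant of opposite preference.

At lab meeting I will propose holding the order until then, and buying the six with the largest gaps favouring (S,S) and accessible barriers. I will trust the sign of a large gap more than its size, and let chiral HPLC supply the actual ee.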